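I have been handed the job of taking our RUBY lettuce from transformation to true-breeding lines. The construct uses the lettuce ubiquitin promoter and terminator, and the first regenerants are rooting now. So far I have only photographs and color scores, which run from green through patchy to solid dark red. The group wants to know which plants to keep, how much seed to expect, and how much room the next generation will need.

My instinct is to self the reddest plants and assume a thousand seeds each. That could be twentyfold too high, or worse. With this cassette, solid red lettuce can grow well and make yellow pollen, yet give only 0–50 selfed seeds. It accepts wild-type pollen but fails as a donor, so the trouble appears to be male sterility.

The urgent job, then, is pollen. I will sow wild type now, in staggered batches, so that some is flowering whenever the transformants are. From the very first flowers, I will wipe its pollen onto the red plants' stigmas, tag those heads, and collect them about two weeks later. Untagged heads can self.

I should raise at least twice the lines we need, especially since deep red crisphead plants may die after transplanting. The patchy plants stay too, because they usually set seed and can have solid red offspring.

Do we need intense color at all? If RUBY is just a marker, I should rebuild with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, whose pink plants are usually fertile. I will avoid 35S, which often silences in lettuce.

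Even crossing will give only tens of progeny per line, so I will count filled seed before reserving benches.

For k unlinked insertions, I expect a pigmented fraction of 1 − (1/2)^k from crosses and 1 − (1/4)^k from selfing. About 40–50 cross seedlings will separate one locus from two. Pink counts as a carrier, patchy gets its own column as probable silencing, and surplus greens need genotyping.

I cannot promise true-breeding lines. Candidates need progeny tests, and we may end up maintaining hemizygotes. If a single insertion is harmless, my chance of missing a homozygote among n red selfed offspring is (2/3)^n.

The evidence behind all this is thin, so I will log survival and seed set in our own cultivar.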